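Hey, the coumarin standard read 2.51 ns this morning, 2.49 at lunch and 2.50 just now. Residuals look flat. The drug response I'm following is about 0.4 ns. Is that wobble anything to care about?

No, that's a stable instrument. Your readings are within 0.01 ns of their mean, which is ordinary measurement scatter, and the whole spread is a twentieth of your drug response. With flat residuals and no trend through the day, there's nothing to correct. Note the three values with today's data and carry on.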